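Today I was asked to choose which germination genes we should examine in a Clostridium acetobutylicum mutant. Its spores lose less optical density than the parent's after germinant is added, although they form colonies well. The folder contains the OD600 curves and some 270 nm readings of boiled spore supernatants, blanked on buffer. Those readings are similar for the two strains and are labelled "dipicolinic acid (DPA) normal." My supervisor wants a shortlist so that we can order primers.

Any shortlist rests on that label, and the readings do not establish it. Spores lacking DPA can shed enough other UV-absorbing material to resemble the parent. They may also lose only about half as much OD600 when they germinate. I could end up chasing germination genes in a strain that simply has no DPA to release.

These behaviours are known from Clostridium difficile and may not carry over, so I will treat DPA content as an open question and test it.

First I need roughly three separate spore crops per strain, with direct counts to calibrate OD600, since refractility may differ. Each crop must supply its own unboiled control, because the background is not constant. I will set up paired tubes of about 2 × 10^7 spores in 1 ml, give one an hour of boiling and the other an hour at 37°C, and spin them down. I will tabulate both A270 values and the increase on boiling.

A high value that hardly increases could mean either interference or escaped DPA, so both supernatants then go into a terbium assay. That takes 10 µl of sample plus 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride, read after 15 minutes at 270 nm excitation and 545 nm emission. Standards must share the buffer, because phosphate can lower the signal. In the linear range:

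DPA per spore = (boiled − unboiled concentration) × extract volume / spore count.

I will believe terbium over absorbance as long as spiked DPA is recovered. I will also check whether the spores are unusually light or sensitive to wet heat.

Then I can choose genes. Normal DPA keeps germination candidates on the list. Plenty of DPA in the unboiled tube points toward leakage or premature germination. If there is little in either tube, I will add 100 µg/ml DPA during sporulation. Restoration sends me to synthesis genes, while failure makes uptake a candidate without proving it.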